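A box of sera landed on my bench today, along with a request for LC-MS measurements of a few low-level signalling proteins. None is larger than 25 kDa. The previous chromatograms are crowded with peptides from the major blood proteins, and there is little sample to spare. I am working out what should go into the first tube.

Water goes in, however much I want to reach for buffer. With 50 µL each of serum and water, plus 150 µL of acetonitrile, I reach 60%, where the bulk proteins should spin down and leave my targets dissolved. Extra salt would make the targets fall out sooner, costing me that separation. Half-strength acetonitrile would leave too much albumin, and urea is unnecessary when the solvent already partly unfolds proteins. Since individual proteins may differ, I will blot pellet and supernatant from a spiked pool for each target first.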